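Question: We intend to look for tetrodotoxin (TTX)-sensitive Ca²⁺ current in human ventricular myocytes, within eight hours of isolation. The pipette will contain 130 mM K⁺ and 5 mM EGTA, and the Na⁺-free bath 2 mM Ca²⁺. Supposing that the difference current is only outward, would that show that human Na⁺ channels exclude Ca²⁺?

Best answer: You're seeking a small signal with a concentrated filler that you never vary. Whatever such a filler does gets credited to the biology. Certain fatty acid enzymes, for instance, look inactive at pH values they tolerate well, because the buffer mixture inhibits them.

Your filler is K⁺, which, like Cs⁺, leaks outward through Na⁺ channels and so survives TTX subtraction. In mouse apex, Cs⁺ efflux can bury a real inward Ca²⁺ current. That is only a suspicion for human cells, but it prevents you from claiming exclusion.

To settle it, record with 150 mM impermeant N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA inside (pH 7.3 with HCl), omitting all K⁺, Cs⁺ and Na⁺. Allow thorough dialysis and inspect each cell. A masked current should then appear as an inward difference.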